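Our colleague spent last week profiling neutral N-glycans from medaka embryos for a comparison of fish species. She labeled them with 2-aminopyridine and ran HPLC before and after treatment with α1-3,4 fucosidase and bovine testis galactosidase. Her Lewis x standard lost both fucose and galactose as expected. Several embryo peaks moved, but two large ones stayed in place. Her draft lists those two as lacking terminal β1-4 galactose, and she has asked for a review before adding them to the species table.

Withhold the two negatives until the digestion has been tested on a known Galβ1-4Gal glycan or the structures have been checked independently. In zebrafish eggs, this galactose-on-galactose cap resists bovine galactosidase and prevents fucosidase from opening the antenna. A Lewis x standard has no cap and cannot reveal that failure. The zebrafish observations do not establish what happens in medaka, so she should check her own peaks.

She should obtain LC-MS compositions and flag hexoses beyond three core mannoses and one galactose per antenna, remembering that extra mannose or different branching can mislead. A Hex2HexNAc1dHex1 fragment in MS/MS would support a capped antenna, though not its linkage.

If a β1-4-specific galactosidase cleaves the capped control, she should apply it, then fucosidase, then galactosidase again, beside inactive-enzyme controls. Successive losses of 162, 146, and 162 Da per antenna would support the cap. Without such an enzyme, she needs authentic standards or methylation analysis and NMR.

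Until that evidence demonstrates or excludes terminal β1-4 galactose, both entries should read "resistant, unresolved."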